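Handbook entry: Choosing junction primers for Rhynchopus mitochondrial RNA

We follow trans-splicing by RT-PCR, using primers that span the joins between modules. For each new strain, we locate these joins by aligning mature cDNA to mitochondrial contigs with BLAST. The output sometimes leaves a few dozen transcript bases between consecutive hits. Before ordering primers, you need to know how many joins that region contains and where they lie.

1. Test both neighbours before counting an extra module. Dense editing at diplonemid module ends can stop BLAST early, suggesting joins that do not exist.
2. Extract their gap-facing genomic flanks in transcript orientation, somewhat longer than the gap, since either may contribute.
3. Extend without gaps, accepting genomic A opposite cDNA G and genomic C opposite cDNA T. These pairs reflect A-to-I and C-to-U editing.
4. Distrust very short fits, because each base passes by chance roughly half the time.
5. Where an extension fits convincingly, enlarge that module and target the corrected join. The module count stays unchanged.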